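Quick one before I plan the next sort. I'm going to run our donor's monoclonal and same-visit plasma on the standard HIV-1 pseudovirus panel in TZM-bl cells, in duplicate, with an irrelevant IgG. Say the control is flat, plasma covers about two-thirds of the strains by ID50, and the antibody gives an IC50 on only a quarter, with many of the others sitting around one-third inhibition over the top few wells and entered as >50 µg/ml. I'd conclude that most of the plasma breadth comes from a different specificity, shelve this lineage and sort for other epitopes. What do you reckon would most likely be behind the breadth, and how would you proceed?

The entries above 50 µg/ml conceal the shape of the curves. A merely weak antibody should still be gaining inhibition across the top wells, whereas a steady one-third suggests a plateau. Noise or nonspecific inhibition could produce low values, but the flat irrelevant IgG and repetition across wells and strains make both less likely. The antibody probably recognises many strains currently scored as resistant.

A plateau can arise because a pseudovirus stock is not uniform. Producer cells process Env glycans unevenly, and trimers move between conformations during incubation, so genetically identical virions can differ in sensitivity. One monoclonal may neutralise its susceptible fraction completely while the remainder infects normally. It then never reaches an IC50, however tightly it binds that fraction.

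Plasma can contain many relatives of that antibody, with different tolerances for glycans and conformations. Together, or through one better member, they could lift those same strains past 50% inhibition. The gap between a quarter and two-thirds therefore need not imply another epitope. A second specificity remains possible, especially if the plasma neutralises strains on which the monoclonal is entirely flat.

On balance, the breadth most likely comes from this lineage or antibodies to the same site, with the isolated clone being an incomplete neutraliser. That is a moderately confident expectation, and the lineage should be kept. Before choosing baits, compare maximum inhibition with plasma ID50 strain by strain, then test the plasma against epitope knockout versions of a few plateau strains. If the patterns agree and the knockouts reduce plasma activity, sort for more relatives using a native-like trimer. Redirect the sort to other epitopes only if the plasma activity largely survives.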